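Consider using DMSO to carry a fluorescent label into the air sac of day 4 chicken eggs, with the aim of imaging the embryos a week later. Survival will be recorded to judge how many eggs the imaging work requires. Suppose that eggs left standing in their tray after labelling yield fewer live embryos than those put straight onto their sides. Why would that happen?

Begin with what is known from practice: a few minutes upright after DMSO enters the air sac increases deaths among early chick embryos, with or without a label. The embryo might float up into concentrated solvent, or posture and pooled liquid might strain it physically. Neither explanation has been tested.

Both involve time spent upright, so it follows that you should minimise that time instead of relying on another solvent. Doing so gives good survival in routine use. Label one egg, seal it, lay it down before taking another, and keep it horizontal during incubation.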